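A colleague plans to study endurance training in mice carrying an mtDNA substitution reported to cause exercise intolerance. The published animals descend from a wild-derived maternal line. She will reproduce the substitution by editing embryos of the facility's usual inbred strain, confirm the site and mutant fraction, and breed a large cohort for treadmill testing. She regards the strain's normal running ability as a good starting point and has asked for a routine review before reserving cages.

The plan needs a comparison of the two maternal lines before any embryos are edited. Normal running shows that the facility strain's mtDNA works well alone, but does not show how it will behave with the substitution.

Drosophila illustrates the risk. CoI T300I kills at 29 °C when CoIII residue 109 is leucine, whereas proline there rescues it, perhaps by maintaining cardiolipin binding. Flies lacking T300I are healthy with either residue. This does not establish a similar dependence in her mice, but checking costs little beside breeding a cohort.

She should align the full mitochondrial coding region of her embryo donors with that of the published mutant. If they differ beyond the target, she should first try donors from the original maternal line, or the nearest match. Crossing to males of that line would not supply its mtDNA.

If no match can be confirmed, she should test a small group on the treadmill against nuclear-matched controls, ideally with original mutants too. I recommend approving the sequencing now and withholding cages for any unmatched cohort until exercise intolerance is demonstrated.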